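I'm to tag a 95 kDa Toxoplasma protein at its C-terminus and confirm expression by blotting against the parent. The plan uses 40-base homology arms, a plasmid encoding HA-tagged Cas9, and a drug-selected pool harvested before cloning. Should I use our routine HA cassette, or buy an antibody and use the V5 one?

With HA, tool and target would answer to one antibody, and only migration would distinguish them. Things that migrate together get counted together. That's how assays of LC3B lipid attachment overread: a soluble intermediate lands in the product's gel band. Here a piece of Cas9 might land in mine, making failed tagging look successful.

In Plasmodium falciparum, 3xHA-Cas9 from pDC2 plasmids can persist after short selection, giving bands near 168 kDa and 95 kDa, the second probably a fragment. I can only suspect this in Toxoplasma, but the parent would never reveal it. I'll choose V5. If HA becomes unavoidable, I'll add parasites expressing only the tagged Cas9, confirm their full-length band, and settle any overlap with a target-specific antibody.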